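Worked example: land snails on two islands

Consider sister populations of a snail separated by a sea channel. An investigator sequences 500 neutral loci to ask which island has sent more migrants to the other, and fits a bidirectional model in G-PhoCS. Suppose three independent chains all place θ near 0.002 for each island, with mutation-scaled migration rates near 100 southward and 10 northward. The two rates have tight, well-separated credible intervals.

Multiplying each rate by the receiving population's θ and dividing by four gives Nm = 0.05 southward and 0.005 northward. Direction becomes doubtful when either figure exceeds approximately 1, since repeated fits to nearly merged populations can favour opposite answers. Here even the larger figure amounts to one effective migrant every twenty generations, and the chains concur. The ordinary reading of the posterior therefore stands. The investigator reports rare, predominantly southward gene flow, and tabulates each chain's two estimates with their credible intervals.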